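If infected cells keep growing, has the drug failed? The parasite Theileria pushes white blood cells to divide, so their growth seems a handy gauge of its survival. Yet a compound can lower parasite numbers as much as the standard drug while division carries on for days, possibly sustained by the remainder. By waiting for a knock-on effect, we overlook successes that never trigger it.

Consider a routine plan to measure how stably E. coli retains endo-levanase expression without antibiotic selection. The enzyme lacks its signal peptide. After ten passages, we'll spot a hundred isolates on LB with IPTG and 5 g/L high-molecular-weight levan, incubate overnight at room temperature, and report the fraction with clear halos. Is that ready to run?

Again we're waiting for a knock-on effect that real activity needn't deliver. Match levan cleavage to parasite loss, and clearing to halted growth. Leftover long fragments probably keep the agar from clearing, as leftover parasites may keep cells dividing. We would underestimate retention, and might condemn a stable strain.

Now, here is something you have to be told. Endo-levanase can make this agar cloudier. Expressing cells can sit in a wide turbid halo, even though concentrated purified enzyme gives a clear centre inside a turbid ring. So we can keep our plates, provided we change the scoring.

Count both kinds of zone as candidates, with the starting strain and an empty vector alongside. Before reporting a fraction, check plugs from each kind by thin-layer chromatography for an oligosaccharide ladder that is missing from distant and empty-vector agar.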